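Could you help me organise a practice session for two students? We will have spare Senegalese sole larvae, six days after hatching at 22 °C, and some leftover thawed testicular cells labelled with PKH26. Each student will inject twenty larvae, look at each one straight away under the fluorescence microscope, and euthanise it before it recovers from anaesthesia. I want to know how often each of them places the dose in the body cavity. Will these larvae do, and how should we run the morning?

Yes, use the larvae you have. Age matters when sole are reared on to see whether they incorporate the cells. For that purpose, you would inject at the onset of metamorphosis, around day 10 at 22 °C, as day 6 gives less than half as many labelled larvae three weeks later. Your students will score each injection within minutes and keep no fish, so later incorporation has no bearing on their result.

Run the morning as follows.

1. Anaesthetise a few larvae at a time for one minute in 75 mg/L MS-222 in seawater.
2. Inject about 13 nL intraperitoneally through a needle with a 40–60 µm opening.
3. Examine each larva immediately. Count a success when the fluorescent cells lie in the body cavity, and note any misses or leaks.
4. Euthanise the larva by your approved procedure.

For each student, divide the successful deliveries by the number of larvae attempted. Report that fraction as delivery success, and go ahead with the session on day 6.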